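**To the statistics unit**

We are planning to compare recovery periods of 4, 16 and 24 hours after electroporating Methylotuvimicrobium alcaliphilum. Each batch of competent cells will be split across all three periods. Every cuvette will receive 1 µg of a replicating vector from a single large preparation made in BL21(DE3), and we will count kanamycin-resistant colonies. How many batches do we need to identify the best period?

**Reply**

Variation between batches is the usual headache, but splitting each one across all treatments lets us allow for it.

Before counting replicates, look at the input that they all share. Holding a DNA source constant makes a comparison fair, but doesn't make that source acceptable to the cells. A recipient may exclude plasmid that lacks particular methyl marks, probably by digesting it, and then every treatment sits at zero however often you repeat it.

Your common input comes from a B strain, which is naturally without Dcm. From that genotype I would expect counts too low to analyse, and you might decide that recovery time is irrelevant.

Please make the large preparation in TOP10 or DH10B. M. alcaliphilum should be electroporated with Dam⁺ Dcm⁺ DNA, since plasmid from hosts deficient in Dcm, with or without Dam, can produce no colonies. Check that the new DNA gives PCR-positive transformants and that a no-DNA plate stays clear. Then start with three batches, calculating colonies / (micrograms of DNA × fraction plated) for each period. Send us those values, and we can judge from their spread whether more batches are needed.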